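A membrane biochemist would naturally assume that reproducible fluorescence, with clean leakage controls, measures how much two vesicle populations fuse. Yet reversing which population carries which dyes can greatly alter the signal, possibly because some dye moves without fusion. Replicates preserve the original arrangement.

A computational chemist might equally trust a calculation with good spin diagnostics. Nevertheless, a common method exaggerates antiaromaticity, an adverse electronic character inferred from magnetic shielding, in some excited rings. The reason is unknown, and it takes another method to reveal the bias.

Both checks operate inside a choice that itself moves the answer.

Try this exercise.

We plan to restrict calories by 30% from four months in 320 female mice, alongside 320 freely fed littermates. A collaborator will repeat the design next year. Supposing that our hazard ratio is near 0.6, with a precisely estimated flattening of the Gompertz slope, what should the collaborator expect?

For the solution, identify what our precision takes for granted. Our cohort is the counterpart of the dye arrangement or computational method, so our interval is too narrow to forecast theirs. They may well reproduce the survival benefit, while finding a flatter, unchanged or even steeper slope.

The split between slope and baseline can change sharply despite a replicated hazard ratio. Withhold classification until both cohorts are fitted separately. Compare their slope effects using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and do likewise for baseline. Label the diet only if direction and size recur.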